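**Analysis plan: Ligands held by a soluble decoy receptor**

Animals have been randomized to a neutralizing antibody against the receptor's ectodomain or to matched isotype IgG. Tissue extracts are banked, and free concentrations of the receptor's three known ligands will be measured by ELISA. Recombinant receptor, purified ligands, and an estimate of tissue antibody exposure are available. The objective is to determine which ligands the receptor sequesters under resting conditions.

Leaving turnover aside, a ligand's rise approximates its bound pool multiplied by the fraction that the antibody displaces. That fraction can differ between ligands with overlapping sites, so comparing rises alone could miss a sequestered ligand entirely. No flat result will be interpreted until displacement of that ligand has been tested.

**Displacement**

1. We will coat plates with receptor, block them, and preload each ligand separately, starting at 2 ng/ml for two hours at room temperature. Preloading is essential, since adding antibody first measures only prevention of binding.
2. Wells will then receive ligand alone, ligand with isotype, or ligand with antibody for about six hours. Ligand concentration will stay constant, and antibody will be titrated around tissue exposure.
3. After washing, retained ligand will be detected with biotinylated anti-ligand antibody and streptavidin-HRP. Control signals must be clear and unsaturated.
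4. The fraction displaced will be calculated as 1 − (antibody signal / isotype signal), after background subtraction.

**ELISA validation**

Spiking antibody into the standards must leave each curve unchanged. Excess receptor must drive the signal toward background, with an expected free fraction near Kd / (Kd + R), where R is the molar concentration of receptor sites. Neither check demonstrates displacement.

**Decision rules**

- A displaced ligand that rises will count as evidence of sequestration, with pool size unknown.
- A displaced ligand that stays flat will be reported as compatible with a small pool or rapid clearance.
- A flat ligand without demonstrated displacement will be reported as inconclusive.

**Follow-up and limits**

Resistant ligands will be pursued with a validated displacer, direct measurement of complexes, or receptor depletion. Knockdown directed at the soluble isoform's unique region is preferred, because our antibody cannot distinguish soluble from membrane receptor. Evidence for selective release is limited to immobilized receptor, so plate results will guide interpretation without establishing the extent of release in tissue.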